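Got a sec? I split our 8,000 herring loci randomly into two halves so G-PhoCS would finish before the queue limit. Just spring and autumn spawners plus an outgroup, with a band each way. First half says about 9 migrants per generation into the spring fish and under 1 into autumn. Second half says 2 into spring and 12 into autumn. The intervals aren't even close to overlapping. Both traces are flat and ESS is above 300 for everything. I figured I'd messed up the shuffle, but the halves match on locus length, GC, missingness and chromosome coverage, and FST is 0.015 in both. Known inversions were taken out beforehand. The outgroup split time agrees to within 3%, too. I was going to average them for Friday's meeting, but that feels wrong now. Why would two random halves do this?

Most likely the data can't resolve direction, and each chain has settled in a different mode. Above roughly one migrant per generation, G-PhoCS estimates can change size and direction even on identical data, probably because heavy migration either way produces very similar genealogies. That makes all four numbers suspect, including the small one, and flat traces with good ESS only show mixing within a mode. Averaging would suggest a balance you haven't measured.

To check, run four chains with different seeds on the same half, starting two near each solution, with 1,000 loci if time is short. If direction flips on identical data, that settles it. If each half keeps its answer from any start, look for a few influential loci, such as paralogs.

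On Friday, show both and say that they suggest high gene flow (Nm > 1) with amount and direction unresolved. Afterwards, compare symmetric, asymmetric and zero migration in dadi, since a recent split also gives low FST. Before claiming a direction, check that your analysis distinguishes one-way from symmetric migration in simulations matching your data.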